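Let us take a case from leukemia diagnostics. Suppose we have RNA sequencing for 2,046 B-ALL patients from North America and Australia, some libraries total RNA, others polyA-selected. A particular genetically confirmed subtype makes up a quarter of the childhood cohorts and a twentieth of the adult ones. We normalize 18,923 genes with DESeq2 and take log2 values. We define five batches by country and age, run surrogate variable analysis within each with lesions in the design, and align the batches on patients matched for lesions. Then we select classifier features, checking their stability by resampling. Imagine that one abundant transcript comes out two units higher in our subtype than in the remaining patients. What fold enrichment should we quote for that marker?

DESeq2 normalization was built for comparably prepared libraries in which most genes don't shift together in one direction, so it is worth asking whether leukemias qualify. Your subtype's age distribution would fit high hyperdiploidy, where extra chromosomes raise many transcripts at once. Size factors would absorb some of that increase. However, even a third of genes rising 1.5-fold would move the baseline by only roughly 0.2 log2 units. That matters for a claim about molecules per cell, but hardly for a two-unit enrichment relative to the rest of the transcriptome.

Batch alignment, in its simplest form, relies on batches having the same biological composition. Yours don't, and centering them blindly would remove part of the subtype signal from the childhood cohorts. You have dealt with this by including lesions in the surrogate variable design and aligning on matched patients, so I would expect little shrinkage.

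The mixed library types could also matter, since histone mRNAs and some noncoding RNAs are recovered very differently by the two methods. To manufacture this difference, though, your marker would need a large protocol bias, with protocol tracking subtype even after adjustment. Protocol is just the kind of broad technical pattern that surrogate variables and matched alignment capture, and nothing you describe suggests that it has escaped them.

Quote about fourfold enrichment, since two log2 units correspond to 2² = 4, and any pseudocount is negligible for an abundant transcript. Describe it as the ratio of geometric mean normalized, batch-adjusted expression in your subtype to that in the remaining B-ALL patients.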